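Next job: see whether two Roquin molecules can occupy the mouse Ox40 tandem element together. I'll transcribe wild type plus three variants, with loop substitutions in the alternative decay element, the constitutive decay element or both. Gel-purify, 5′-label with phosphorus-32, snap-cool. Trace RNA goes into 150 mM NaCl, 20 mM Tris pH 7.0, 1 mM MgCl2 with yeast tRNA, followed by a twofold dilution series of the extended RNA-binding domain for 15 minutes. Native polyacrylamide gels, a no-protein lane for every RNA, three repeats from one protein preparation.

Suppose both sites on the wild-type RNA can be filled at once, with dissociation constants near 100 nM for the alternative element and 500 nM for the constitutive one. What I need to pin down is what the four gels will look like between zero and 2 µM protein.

The affinities differ only fivefold, so the second site starts filling before the first saturates. Assuming independent binding, the singly bound species peaks at roughly 55% near 220 nM.

Could the substitutions also unfold the stems? They leave the pairing bases intact, and snap-cooling favours local hairpins, so this is unlikely. It would only change these gels if the neighbouring element were disturbed, which each single mutant already checks.

Wild type should show one shifted band, then a slower second one. Approximate free, single and double percentages are 42/50/8 at 100 nM, 8/50/42 at 500 nM and 1/23/76 at 2 µM.

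The alternative-element mutant should give one shift, half complete near 500 nM and about 80% complete at 2 µM. The constitutive-element mutant should give one shift, half complete near 100 nM and reaching about 95%. The double mutant should remain essentially free, like the no-protein lanes. A second shift unique to wild type marks simultaneous occupancy.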